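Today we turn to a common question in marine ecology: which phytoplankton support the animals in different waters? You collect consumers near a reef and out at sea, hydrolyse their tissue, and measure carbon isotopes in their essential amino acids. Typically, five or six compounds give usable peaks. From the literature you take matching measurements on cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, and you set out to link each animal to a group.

Before linking anything, ask which peaks you got. Published separation belongs to a particular panel, here isoleucine, leucine, lysine, phenylalanine, threonine and valine. Lose lysine and you still have four groups. Lose isoleucine and you should expect diatoms to run into prasinophytes, which may be your entire contrast between reef and ocean. Isoleucine does this without even leading the first discriminant axis. So simply using whatever the tables share can fail silently.

Here is what you do. Subtract each sample's panel mean from its values, drop one redundant centred column, and fit a linear discriminant analysis to the cultures. Do that for all six amino acids, then recentre and repeat for your own panel. Read both cross-validated confusion matrices pair by pair. The warning rests on a single library, and this is how you test it.

If the pair merges, obtain isoleucine or pool them. If you need the contrast and cannot remeasure, compare individual centred amino acids between your consumer groups. And remember that any assignment shows only resemblance to the sources you included.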